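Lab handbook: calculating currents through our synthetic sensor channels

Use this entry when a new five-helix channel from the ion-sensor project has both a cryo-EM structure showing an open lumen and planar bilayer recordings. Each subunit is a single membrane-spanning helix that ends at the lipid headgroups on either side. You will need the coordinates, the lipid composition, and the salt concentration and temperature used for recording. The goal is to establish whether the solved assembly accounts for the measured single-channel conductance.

A rushed calculation can misstate conductance by counting too few crossings or by setting the field from the membrane thickness. Both errors are avoided below.

In receptors with large extracellular domains, restraining the solved coordinates can also lock side entrances too narrow and starve inward current. Those proteins need about a microsecond of free relaxation first. Our helices end at the headgroups, so both mouths face bulk solution and that problem cannot arise. Use the ordinary restrained calculation.

1. Build the system with the experimental lipids, salt and temperature, because conductance depends on these conditions.
2. Restrain the backbone to the solved coordinates at 5 kcal/mol/Å². This preserves the conformation being tested and prevents distortion under voltage.
3. Equilibrate until box dimensions and pore water content are steady. Tens of nanoseconds often suffice, since mainly lipids, solvent and side chains must settle.
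4. Apply 0, ±100 and ±250 mV with E = V/Lz. Use the full box height for Lz and keep it fixed, because the imposed voltage spans the periodic cell.
5. Run at least three independent 150 ns replicates at each voltage. Extend them if crossings are rare, since small counts give noisy currents.
6. Divide net transferred charge by elapsed time. Confirm that current at zero voltage is zero within error, which helps expose counting mistakes at periodic boundaries.
7. Fit positive and negative voltages separately, because one line would conceal any asymmetry.
8. Compare both slopes and their ratio with the bilayer data. Report the replicate spread and the force field, since sampling and ion mobility both affect the agreement.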